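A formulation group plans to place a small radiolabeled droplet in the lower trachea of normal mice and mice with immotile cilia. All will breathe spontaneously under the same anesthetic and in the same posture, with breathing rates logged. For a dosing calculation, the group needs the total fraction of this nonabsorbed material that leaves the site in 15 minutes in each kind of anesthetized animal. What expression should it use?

Let N₀ be the starting counts and N₁₅ the decay-corrected counts at 15 minutes. Material either stays or leaves, so N₀ − N₁₅ represents removal by every route together. Dividing by the starting amount gives:

Fraction removed = 1 − N₁₅/N₀.

Trouble arises when this fraction is read as ciliary activity, since breathing can remove liquid without beating cilia. Findings on that are mixed across labs, so anyone isolating ciliary function should test their setup. This dosing calculation needs total removal, and whatever breathing contributes belongs in the answer. Image the mice alive and use the fraction as calculated.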